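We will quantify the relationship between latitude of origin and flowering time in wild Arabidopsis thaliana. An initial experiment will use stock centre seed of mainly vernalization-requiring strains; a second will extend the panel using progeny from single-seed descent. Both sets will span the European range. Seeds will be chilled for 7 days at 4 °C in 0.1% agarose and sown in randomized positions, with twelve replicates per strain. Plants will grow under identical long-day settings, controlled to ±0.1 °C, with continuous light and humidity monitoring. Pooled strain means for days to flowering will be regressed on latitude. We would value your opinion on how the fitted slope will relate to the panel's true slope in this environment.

Let's start with what could tilt the line. We have two runs with different seed histories, and maternal environment or seed age can shift flowering a little. For a batch shift to bias the slope, though, batch must track latitude. The bias is the batch offset multiplied by the slope we would get by regressing batch membership on latitude.

Let's put in rough numbers. With equal-sized sets, a three-day offset, mean latitudes two degrees apart and an overall latitude standard deviation of seven degrees, we get about 0.03 days per degree. That is tiny for strains that differ by weeks or months. Both sets span Europe, the chamber is tightly controlled, and chilling evens out germination, so we have little reason to expect much more. The first set may well flower later because it needs vernalization, but that is real genetic variation belonging to the panel.

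Now we look at the cold treatment. Seven days mainly breaks dormancy and won't satisfy a strong vernalization requirement, so some strains will flower very late. That would matter if we wanted field flowering times, but our target is the slope in this environment, where lateness is the true phenotype. It would bias us if we stopped early and dropped or capped the late plants, probably flattening the slope if they were mostly northern. Nothing in the plan imposes such a cutoff, so we follow them through and treat any that never flower as censored.

We should therefore expect the fitted slope to sit close to the panel's true slope under these conditions, with no appreciable systematic inflation or flattening. Remaining noise in the strain means widens the interval without attenuating the slope, because it lies in the response while latitude is accurately known. Pooling is reasonable, and a few strains shared between runs would confirm that the offset is small.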